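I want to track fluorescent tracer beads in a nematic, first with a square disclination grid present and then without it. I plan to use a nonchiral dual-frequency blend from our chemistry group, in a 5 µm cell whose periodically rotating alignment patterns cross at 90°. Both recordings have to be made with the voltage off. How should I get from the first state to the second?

My instinct is to stand the director up at a fixed low frequency. But with 1952H and 1999A in this geometry, the grid can partly return after switch-off, which would spoil my second recording. Sweeping down through the crossover leaves fewer defects in those mixtures. Ours is different, so I need to check both the risk and the remedy.

First I'll find our crossover at the stage temperature and bracket it, leaving room for drift and heating. I'll sweep downward at constant amplitude, hold below crossover and switch off, giving the switching tens of seconds. The 1952H settings, 5 kHz to 1 kHz at 8 Vrms, are only a guide for me.

Once the cell relaxes, I'll look with the polarizers removed too, because lines can be faint between them. Dark, winding bands under crossed polarizers don't count as disclinations.

I'll run the sweep and direct drive several times on the same rewritten grid, matching voltage and total time. Then I'll record the beads after whichever reset leaves fewer lines at zero field.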